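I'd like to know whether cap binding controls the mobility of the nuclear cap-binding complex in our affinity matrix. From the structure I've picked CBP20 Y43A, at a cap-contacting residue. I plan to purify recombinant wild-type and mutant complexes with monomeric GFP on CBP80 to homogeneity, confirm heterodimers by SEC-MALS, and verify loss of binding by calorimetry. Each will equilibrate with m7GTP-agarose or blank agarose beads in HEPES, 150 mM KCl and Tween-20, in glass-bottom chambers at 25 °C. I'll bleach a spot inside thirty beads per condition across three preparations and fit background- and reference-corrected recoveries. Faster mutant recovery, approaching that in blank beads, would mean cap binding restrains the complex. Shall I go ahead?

Recovery inside a bead depends on how quickly fluorescent complex diffuses through the pores and how long it spends bound. The mutant could recover faster for an unrelated reason if it fell apart, because GFP reports CBP80 while the cap contacts CBP20. SEC-MALS addresses that possibility, along with aggregation, and purification to homogeneity makes free GFP or retained capped RNA unlikely to contribute much. Monomeric GFP also limits clustering through the tag.

The complex could be slowed by the agarose itself or stick to the chamber. Blank beads measure sieving and nonspecific adhesion for each protein, while salt and Tween-20 reduce sticking. Loss to the glass would mainly lower brightness, and the bleached spot lies inside the bead. Blank agarose lacks the charged phosphates of m7GTP, but Y43A leaves the protein's net charge unchanged, so general electrostatic attraction should affect both complexes similarly.

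Immobilised cap is concentrated, so binding too weak for calorimetry could still slow the mutant. That would give an intermediate recovery and understate the effect, rather than falsely produce recovery near the blank. Wild-type complex may rebind repeatedly or barely recover during imaging, which would prevent reading its fitted rate as a simple dissociation rate. The stated question is only about mobility, however, and rebinding is part of that restraint. Background and reference corrections handle stray signal and bleaching during acquisition, while prior equilibration limits apparent recovery from continued loading.

None of these risks is likely to mimic the predicted pattern, so go ahead as planned. If the intact, binding-deficient mutant recovers faster than wild type and approaches its blank-bead behaviour, it can be concluded with good confidence that cap binding restrains the complex in this matrix.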